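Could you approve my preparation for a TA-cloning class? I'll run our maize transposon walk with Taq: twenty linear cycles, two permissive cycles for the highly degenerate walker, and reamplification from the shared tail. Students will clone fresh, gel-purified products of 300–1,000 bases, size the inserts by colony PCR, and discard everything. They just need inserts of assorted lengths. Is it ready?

The usual concern in TA cloning is missing A overhangs, but fresh Taq products have them.

Your reaction does offer two routes to a product, one using an inefficient primer once and the other using it twice. When opportunities are scarce, the double route contributes much less than its abundance of sites suggests. That is probably why walks like yours give true junction bands even in maize, and why anyone mapping insertions should keep to one to three permissive cycles and run single-primer controls.

The same bias may well operate in your tubes, but it bears on where the inserts come from, and your students will ask only how long they are. A walker-to-walker fragment serves that exercise as well as a junction does. You have no need to establish which you have, so run the preparation as written, cut out your size range and hand it over for ligation.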